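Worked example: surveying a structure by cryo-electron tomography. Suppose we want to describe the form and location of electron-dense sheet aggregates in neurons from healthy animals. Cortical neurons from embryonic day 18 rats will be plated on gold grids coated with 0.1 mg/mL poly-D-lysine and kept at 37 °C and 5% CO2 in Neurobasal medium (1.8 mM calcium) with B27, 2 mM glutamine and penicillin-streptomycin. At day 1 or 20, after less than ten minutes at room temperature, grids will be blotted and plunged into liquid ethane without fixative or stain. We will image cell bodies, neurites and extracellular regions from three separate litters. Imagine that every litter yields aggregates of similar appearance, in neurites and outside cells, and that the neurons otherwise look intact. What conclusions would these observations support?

Let's first ask whether handling could make the aggregates. Outside the incubator, carbon dioxide escapes and pH rises, favouring calcium phosphate precipitation from the medium. That could contribute extracellular deposits. Inside cells, though, a 300 nm mineral aggregate would need very roughly 0.1 femtomole of calcium, about a thousand times a neuron's free cytosolic pool. Building many within ten minutes would require substantial calcium loading, which is unlikely in otherwise intact cells. A grid frozen immediately and a cell-free grid would check both possibilities.

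Could our particular culture method be responsible? Days in culture provide ample time and material, and three litters share one protocol. But these are ordinary conditions with ordinary calcium, so we have no specific reason to suspect a local peculiarity. Finding aggregates at both ages would also argue against a brief response to dissociation.

We can conclude that sheet aggregates occur reproducibly in these cultures from healthy rats, within neurites and outside cells, without fixation, staining or a disease model. We can describe their dimensions and surrounding membranes, allowing for poor visibility in thick cell bodies. Their composition, whether cells release them and their presence in living brain each need separate experiments.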